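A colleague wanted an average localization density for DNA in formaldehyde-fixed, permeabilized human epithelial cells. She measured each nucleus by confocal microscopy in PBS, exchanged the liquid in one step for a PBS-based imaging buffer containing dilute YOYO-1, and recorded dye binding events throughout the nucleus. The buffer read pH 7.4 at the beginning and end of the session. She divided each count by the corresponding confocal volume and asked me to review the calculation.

Her calculation is appropriate. A volume measured in PBS becomes misleading when fixed nuclei are then moved suddenly to about pH 3.6, where they can lose roughly 40% of it within minutes. Her exchange was quick, but the sample stayed at pH 7.4 throughout, so there was no acid step to cause that contraction. She should report N/V, the localization count divided by the measured volume, and state that the volume was taken in PBS. Applying a shrinkage factor would inflate her densities, and she has no reason to change the buffer exchange.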